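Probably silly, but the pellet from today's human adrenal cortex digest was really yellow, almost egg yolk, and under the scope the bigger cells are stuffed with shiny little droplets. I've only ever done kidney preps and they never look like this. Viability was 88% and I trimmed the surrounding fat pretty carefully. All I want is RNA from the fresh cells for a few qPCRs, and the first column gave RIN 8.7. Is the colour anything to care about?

No, that's just what healthy adrenal cortex looks like. The big cells are zona fasciculata cells, which store cholesterol esters in droplets for making steroids, and the yellow comes from carotenoids dissolved in that lipid. Stray fat cells would have one large droplet and float.

With 88% viability and a RIN of 8.7, go ahead with your qPCRs, including the usual DNase step and no-RT control. If a later, bigger pellet clogs the column or gives a poor yield, load fewer cells or do a TRIzol and chloroform extraction first.

The most lipid-rich cells can float during spins, so check any creamy top layer for intact cells before discarding it, or you may under-represent the fasciculata.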